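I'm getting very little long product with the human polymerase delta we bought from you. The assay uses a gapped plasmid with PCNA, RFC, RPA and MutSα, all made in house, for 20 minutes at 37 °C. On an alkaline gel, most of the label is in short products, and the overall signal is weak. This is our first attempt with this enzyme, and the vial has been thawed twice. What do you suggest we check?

The likeliest cause is poor PCNA loading, since polymerase delta makes mostly short products without its clamp. Two thaws are unlikely to explain this alone. I'd check the following, in order:

1. Test loading by omitting PCNA and RFC separately. If the pattern doesn't change, the clamp isn't contributing. Use fresh 1 to 2 mM ATP and 5 to 10 mM magnesium, and preincubate about 5 nM DNA with RPA, 10 to 20 nM RFC and 50 to 100 nM PCNA for 5 minutes before adding 10 to 20 nM polymerase.
2. Add up the salt from your protein stocks, and aim for 50 to 100 mM total, as more can inhibit synthesis.
3. Check the nucleotides. Labeling mixes often leave one limiting, so keep that one at 10 to 25 µM or more and the others at 100 µM.
4. Leave out MutSα, which binds PCNA and can compete with the polymerase.

In the same experiment, run Klenow on your substrate to confirm that it can be extended and show the filled product's size. Also test our enzyme on poly(dA)/oligo(dT) in low salt, with and without PCNA, which needs no RFC. Strong stimulation clears both polymerase and PCNA.

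If activity stays weak there, send us the lot number and gel image so we can look into a replacement. Meanwhile, store the enzyme in single-use aliquots at −80 °C.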